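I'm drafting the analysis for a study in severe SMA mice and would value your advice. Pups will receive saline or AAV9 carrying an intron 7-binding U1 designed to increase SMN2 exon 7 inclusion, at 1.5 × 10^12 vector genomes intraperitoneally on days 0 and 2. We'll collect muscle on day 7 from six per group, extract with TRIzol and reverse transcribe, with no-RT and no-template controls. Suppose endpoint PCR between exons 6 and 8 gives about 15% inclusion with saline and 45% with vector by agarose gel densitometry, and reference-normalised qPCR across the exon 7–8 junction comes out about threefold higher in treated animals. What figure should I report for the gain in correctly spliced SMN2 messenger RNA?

The question is whether transcripts counted as corrected really join exon 7 to exon 8. A U1 bound within intron 7 could favour a cryptic donor 23 nucleotides downstream or leave the intron unspliced. Both forms would survive extraction and reverse transcription. The 23-nucleotide extension could merge with the full-length band on agarose, while the much longer retained-intron product could amplify poorly and drop out of the denominator. The gel alone could therefore overstate correction.

The qPCR treats these molecules differently. Either event interrupts the normal exon 7–8 junction, so a properly junction-specific assay does not count them. If mis-splicing supplied much of the gel's gain, qPCR would rise substantially less than threefold. Instead it matches the gel's ratio of 45 to 15. Minor aberrant products remain possible, but they are unlikely to explain the increase.

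At the final step, the gel gives a proportion and slightly favours the longer band through staining, whereas qPCR gives abundance relative to the reference. Their agreement also argues against a large distortion from staining, reference drift or altered total SMN2 RNA.

The figure to report is an approximately threefold increase in correctly spliced SMN2 messenger RNA in day 7 muscle relative to saline, taken from the junction qPCR with its confidence interval. The gel supports it with a rise in exon 7 inclusion from about 15% to 45%, or 30 percentage points.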